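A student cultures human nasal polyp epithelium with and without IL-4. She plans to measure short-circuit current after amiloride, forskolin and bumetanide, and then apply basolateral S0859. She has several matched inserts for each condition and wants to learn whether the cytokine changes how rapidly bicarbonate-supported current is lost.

**Question 1. Why might fitting from the moment of addition mislead her?**

In bronchial cultures, S0859 causes a small, passing increase that withstands CFTR inhibition but is sensitive to CaCCinh-A01, pointing to calcium-activated chloride channels. Because the subsequent decline is modest, even a small increase distorts its time constant. IL-4 can boost calcium-activated currents roughly tenfold, so a larger transient might pass for slower inhibition. The mechanism rests on limited drug evidence, and she must check whether nasal cells behave alike.

**Question 2. What should she record?**

For each condition, she gives matched inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. She notes the transient's height and duration and the final current. If drug and vehicle match, no adjustment is needed.

Otherwise, she finds the lowest apical CaCCinh-A01 concentration and preincubation time that suppress the transient. She confirms both suppression and an intact forskolin-stimulated current, since this blocker can inhibit CFTR. If either test fails, she leaves it out.

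Test inserts receive apical amiloride, CaCCinh-A01 if acceptable, forskolin and basolateral bumetanide. At a stable plateau she adds S0859, and she finishes with CFTRinh-172 to define zero CFTR current.

**Question 3. How should she obtain and check the time constant?**

She fits I(t) = I∞ + A·exp(−t/τ), where I∞ is the final level and A the decaying amplitude. With the transient suppressed, she begins once mixing is complete. Otherwise, she begins after its measured duration.

She may instead subtract the baseline-corrected CFTR-blocked response, but only if it returns to baseline. Some preparations lose current to S0859 without CFTR, and subtraction would discard that inhibition. Even a permissible subtraction is approximate, because CFTR block alters chloride's driving force.

These procedures are unvalidated for kinetics, so she checks that τ agrees across methods and later windows. She calls it apparent, since it includes drug access. If an unsuppressed transient covers most of the decline, she compares only plateau inhibition.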